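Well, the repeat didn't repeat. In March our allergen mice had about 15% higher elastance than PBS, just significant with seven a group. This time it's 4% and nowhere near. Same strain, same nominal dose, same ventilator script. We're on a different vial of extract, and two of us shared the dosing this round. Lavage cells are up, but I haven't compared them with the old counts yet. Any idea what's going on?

Most likely the true effect on baseline elastance is small, and March overestimated it. A just significant 15% has a confidence interval running from about zero to 30%, which comfortably includes 4%. Even if 15% were exactly right, a repeat at that size would reach significance only about half the time. The two runs may not really disagree.

The next candidate is the extract, especially if the new vial is from another lot. Allergen content, protease activity and endotoxin can vary considerably at the same nominal dose. Compare the certificates and storage history, and check that both doses were calculated on the same basis, whether protein or dry weight. Shared dosing comes third, since anesthetic depth and technique change how much reaches the lung rather than the stomach.

The quickest way to separate these is the lavage comparison, using absolute eosinophils and neutrophils. If they match March, the exposure probably worked and sampling noise is the best explanation. If they are lower throughout, or the balance has shifted, suspect the extract. If they are more scattered, or split by who dosed, suspect delivery, although you won't see a split if you both dosed the same mice. Plot individual elastance values from both runs too, to see whether the PBS group moved or one or two animals drove March's result.

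Then analyze both together, with experiment as a block, and report the pooled effect and its interval. It will probably be near 10%, which at the scatter your March result implies would take roughly 25 to 30 mice per group to detect reliably.

Rather than chase that, I'd change the primary endpoint. With house dust mite, oscillometry and partial pressure volume loops can look nearly normal while compliance from a full-range loop on degassed lungs is down by about a third, so your 4% doesn't establish normal compliance. That may vary with strain, sex and allergen, so pilot it in about five per group within three days of the last dose. Run it last, since degassing is terminal, and without methacholine.

If your question is hyperresponsiveness, use methacholine instead. With doublings from about 3 to 50 mg/mL and eight to ten per group, it usually separates allergen mice much better than baseline elastance. Either way, reserve one lot, pool and freeze it in single use aliquots, and have each person dose equal numbers from both groups.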